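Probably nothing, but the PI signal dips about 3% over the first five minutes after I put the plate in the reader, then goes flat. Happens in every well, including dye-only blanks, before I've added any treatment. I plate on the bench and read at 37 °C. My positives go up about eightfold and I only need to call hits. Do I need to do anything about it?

No, this won't affect your hit calling. The dip is most likely the plate warming from room temperature to 37 °C, since fluorescence generally falls as temperature rises. Its appearance in dye-only blanks shows that it isn't coming from the cells, and 3% is negligible beside an eightfold increase.

If you normalise to a starting value, just take it from the flat part after five minutes. Otherwise, carry on as you are.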